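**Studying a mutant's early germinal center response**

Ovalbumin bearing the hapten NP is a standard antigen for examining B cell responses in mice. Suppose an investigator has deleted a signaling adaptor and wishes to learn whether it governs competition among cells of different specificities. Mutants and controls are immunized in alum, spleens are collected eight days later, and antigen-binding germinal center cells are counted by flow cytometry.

Competition is measurable only while rivals remain. Conjugates bearing about 17 or more NP groups produce responses so skewed toward NP that a phenotype can disappear, in mixed chimeras as well as knockouts. Titrate the loading downward in wild-type mice, choosing one conjugate that favors OVA (about 3 NP) and another that favors NP (about 9), each supporting both populations. Stain for both specificities, divide the normally dominant frequency by the subdominant frequency, and compare genotypes. Heightened dominance raises this ratio under both conjugates, although the winning specificity reverses.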